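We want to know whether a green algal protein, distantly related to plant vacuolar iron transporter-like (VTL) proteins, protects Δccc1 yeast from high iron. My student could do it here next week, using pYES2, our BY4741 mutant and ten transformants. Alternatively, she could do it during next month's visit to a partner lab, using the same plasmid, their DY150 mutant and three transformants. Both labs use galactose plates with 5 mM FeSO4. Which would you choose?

Besides timing and sample size, your options differ in the ancestry of the test cells. A borrowed gene acts amid all of its host's own physiology, so matching deletions don't ensure matching outcomes. Extra colonies can't compensate, since each carries the same inheritance.

With some legume VTLs, DY150 Δccc1 shows partial rescue while BY4741 Δccc1 shows none. The basis is unknown and the evidence narrow, so for an algal relative I can offer only a suspicion. If it behaves similarly, though, the home experiment would yield ten consistent negatives, and you might abandon a real iron transporter. Running the same plasmid in both backgrounds would settle whether the strain matters for your protein.

I would choose the partner lab's DY150, since background can determine whether this family's activity is seen at all. Perhaps they could even post the mutant and its parent now. Your student should spot fivefold dilutions with and without iron, including both strains with empty vector and the mutant with Arabidopsis VIT1, plus a complementing VTL if they have one. She should score against the empty-vector mutant, without demanding wild-type growth. If she also tries BY4741 next week and sees no rescue, hold off interpreting it until she has the DY150 plates.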